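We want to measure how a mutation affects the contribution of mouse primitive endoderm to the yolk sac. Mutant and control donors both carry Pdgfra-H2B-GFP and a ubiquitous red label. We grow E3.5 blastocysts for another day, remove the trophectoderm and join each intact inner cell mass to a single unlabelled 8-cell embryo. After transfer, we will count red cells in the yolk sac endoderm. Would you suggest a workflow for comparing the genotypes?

Assemble every pair with the donor's endoderm touching the host and its epiblast facing away. If you let the pieces meet at random, some will have endoderm facing out. It will remain there in place of trophectoderm, and the resulting losses could be mistaken for an effect of your mutation. Counting implantation sites will not expose this, because defective aggregates also implant.

Use the green channel for positioning, since red marks both faces. Working in M2 containing 300 µg/ml phytohaemagglutinin, turn the green layer towards the blastomeres before allowing contact. Once they stick, rinse in M2, move the pair to KSOM under oil and confirm that it has not turned.

Before any transfers, grow some pairs of each genotype for 48 hours. Require continuous CDX2-positive trophectoderm around all red cells and no green endoderm on the outside. This also checks whether your mutant behaves like ordinary donors, which cannot be assumed.

For the yolk sac comparison, transfer identically oriented pairs after about 24 hours to the oviducts of day-one pseudopregnant recipients.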